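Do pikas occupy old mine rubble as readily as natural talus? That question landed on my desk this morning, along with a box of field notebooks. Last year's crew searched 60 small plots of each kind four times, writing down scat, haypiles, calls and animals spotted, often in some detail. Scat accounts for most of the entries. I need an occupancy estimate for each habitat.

My first instinct is to score a visit positive if anything turned up. But sheltered pellets can outlast their owner, and a pika calling from adjacent talus can sound as though it's on the rubble. Empty plots would look inhabited, possibly hiding a habitat difference. Discarding scat would cost me my most productive sign and leave the call problem untouched.

Some scat is actually my best evidence. I'll reread the notebooks under fixed rules, treating fresh, mucus-bound clusters and confident sightings as unambiguous. Other fresh pellets, hay alone and calls stay ambiguous.

Just splitting the signs won't move the answer much. Each needs two probabilities, p_s for turning up on an occupied plot and f_s for being reported on a vacant one. I'll fit the binary records by MCMC as Bernoulli(z·p_s + (1−z)·f_s), with habitat predicting the occupancy state z. Unambiguous finds get f = 0, giving me definitely occupied plots from which to learn the difference.

I should count those plots first. If there are only a handful, I'll keep covariates minimal and see how far my priors drive the habitat contrast.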